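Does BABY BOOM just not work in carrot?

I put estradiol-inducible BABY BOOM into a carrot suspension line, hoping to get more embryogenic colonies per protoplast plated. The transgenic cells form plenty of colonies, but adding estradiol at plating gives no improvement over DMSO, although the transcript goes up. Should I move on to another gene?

First plate untransformed cells alongside yours at equal density, and compare the two untreated, with DMSO, and at 0.1, 1, and 5 µM estradiol, across three isolations. Inducible constructs can leak enough to produce the phenotype, so your DMSO wells may already have the benefit. If they beat the untransformed DMSO wells, check uninduced expression by RT-qPCR and confirm with an independent line. Also try inducing just before the first divisions, which can outperform induction at plating. I know of no carrot evidence for this, but those wells will test it.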